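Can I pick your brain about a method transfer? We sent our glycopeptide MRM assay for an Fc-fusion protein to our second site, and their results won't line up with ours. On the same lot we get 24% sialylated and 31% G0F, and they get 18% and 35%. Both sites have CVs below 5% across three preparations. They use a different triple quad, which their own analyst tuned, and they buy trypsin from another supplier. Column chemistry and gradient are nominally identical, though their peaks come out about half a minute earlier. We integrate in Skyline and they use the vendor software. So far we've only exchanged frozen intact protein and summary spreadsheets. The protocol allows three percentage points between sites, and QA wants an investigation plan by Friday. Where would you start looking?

I'd start with the second site's mass spectrometer settings. Sialylated glycopeptides fragment easily, and glycoforms respond differently to source conditions and collision energy, so separate tuning can produce a precise but biased result. Losing sialic acid doesn't directly make G0F, but it shrinks the total and inflates G0F's share. Look for asialo signal at the sialylated peaks' retention times.

Data processing is next, and you can check it before Friday. Import their raw files into your Skyline document and compare transitions, charge states and boundaries. Make sure their earlier peaks aren't clipped by scheduled windows.

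Digestion comes third, since trypsins can differ in glycoform-dependent missed cleavage. Also compare any warm, acidic steps, which strip sialic acid.

For QA, propose reprocessing followed by a crossover. Each site digests the same lot in triplicate, swaps frozen aliquots and runs both sets. If the bias follows the instrument, vary desolvation temperature, desolvation gas flow and capillary voltage together on a shared digest, minimizing the coeluting asialo fraction while keeping adequate signal. On some sources, spraying and drying drive the loss, so a flat cone voltage ramp doesn't rule it out. Screen cone voltage and collision energy too, because settings rarely translate between models. If the bias follows the digest, standardize the trypsin lot and preparation.

Define acceptance criteria beforehand, then confirm the fix with fresh preparations against the three-point limit. If a gap remains, use released glycan HILIC with fluorescence detection as the referee, and consider validated response factors from a shared reference standard.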